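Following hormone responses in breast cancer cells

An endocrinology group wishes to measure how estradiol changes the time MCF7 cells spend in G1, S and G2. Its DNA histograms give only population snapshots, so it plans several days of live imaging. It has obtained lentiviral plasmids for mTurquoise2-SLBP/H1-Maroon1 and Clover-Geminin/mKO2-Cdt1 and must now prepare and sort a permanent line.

Delete H1-Maroon1 before packaging, and select the two vectors with separate resistance markers. The three remaining reporters identify G1, S and G2 and work in MCF7. Keeping the histone adds needless risk, since its stable lentiviral expression can impair proliferation in U2OS. That evidence is narrow and does not establish harm in MCF7, so check growth against parental cells. When sorting G1 cells, choose low Geminin, moderate SLBP and modest Cdt1. Those brightest for both Cdt1 and SLBP look like excellent expressers but are often quiescent or senescent.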